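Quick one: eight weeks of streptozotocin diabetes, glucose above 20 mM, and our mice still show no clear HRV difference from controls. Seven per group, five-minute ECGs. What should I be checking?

My first suspect is the recording conditions. Anaesthesia and restraint stress both suppress HRV, leaving little for diabetes to reduce. Look at your controls: resting mice should run at roughly 450 to 600 bpm, with RMSSD of several milliseconds. Rates above 700 with RMSSD near 1 ms suggest a floor effect.

I would check these in order:

- Record awake, warm and acclimatised mice at a fixed time of day. Aim for 30 minutes or more, ideally by telemetry, and average several quiet segments.
- Confirm sampling at 2 kHz or above and inspect the R peaks, since a few errors can dominate RMSSD. Plot HRV against mean RR too, because streptozotocin often slows the heart, which raises HRV and can hide a deficit.
- Look at the confidence interval. Seven per group gives 80% power only for about 1.6 standard deviations, whereas detecting one needs about 17.
- Consider extending to 12 to 16 weeks. Your mice are clearly diabetic, but neuropathy onset varies with strain.

The quickest discriminating test is atropine, 1 mg/kg intraperitoneally. Little heart rate rise in controls suggests your conditions have already removed vagal tone, while a clear rise that is blunted in diabetics supports a deficit. If both respond equally, wait longer and check corneal or skin nerve fibre density for independent evidence of neuropathy.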